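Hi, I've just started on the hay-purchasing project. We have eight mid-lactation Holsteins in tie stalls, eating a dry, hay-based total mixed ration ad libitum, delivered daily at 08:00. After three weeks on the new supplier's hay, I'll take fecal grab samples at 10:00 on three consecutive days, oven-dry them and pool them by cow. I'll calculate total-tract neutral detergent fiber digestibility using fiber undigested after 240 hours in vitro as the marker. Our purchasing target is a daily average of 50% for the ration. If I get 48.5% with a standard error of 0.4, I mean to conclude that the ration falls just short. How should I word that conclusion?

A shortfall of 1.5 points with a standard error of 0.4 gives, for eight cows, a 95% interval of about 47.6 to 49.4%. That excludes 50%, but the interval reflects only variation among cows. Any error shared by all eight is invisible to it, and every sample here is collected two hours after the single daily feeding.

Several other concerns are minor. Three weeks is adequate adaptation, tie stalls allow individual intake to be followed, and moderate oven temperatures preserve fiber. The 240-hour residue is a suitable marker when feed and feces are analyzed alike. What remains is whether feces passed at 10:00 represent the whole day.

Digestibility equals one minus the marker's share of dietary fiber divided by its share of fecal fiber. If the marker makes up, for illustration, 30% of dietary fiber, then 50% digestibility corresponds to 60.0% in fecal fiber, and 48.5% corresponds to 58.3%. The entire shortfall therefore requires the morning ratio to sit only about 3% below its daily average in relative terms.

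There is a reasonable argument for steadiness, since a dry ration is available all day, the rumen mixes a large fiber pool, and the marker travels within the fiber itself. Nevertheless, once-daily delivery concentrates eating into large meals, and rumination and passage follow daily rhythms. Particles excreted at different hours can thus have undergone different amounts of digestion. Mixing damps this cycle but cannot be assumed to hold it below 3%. None of this establishes whether a 10:00 sample reads high or low, and the purchase turns on that. A high reading would make the shortfall worse, whereas a low one could have created it. Repeating the same hour for three days cannot distinguish them, and neither can general arguments about passage.

The sign had to be found by sampling through the day. In cows given a dry ration once each morning, fecal marker concentration and calculated fiber digestibility are usually near their minimum for about four hours after delivery and near their maximum at twelve. This schedule therefore probably understates digestibility, perhaps by enough to close the gap, though the size is poorly established. Comparing a 10:00 grab with a full-day composite from the same cow would measure the offset.

Write: "Samples collected two hours after feeding gave 48.5% (SE 0.4), probably an underestimate of the daily average; the ration may meet the 50% target." Decide on the hay after collecting at 20:00 and at the next 08:00 feeding for three days, pooling equal dry weights by cow so that peak and trough roughly offset.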